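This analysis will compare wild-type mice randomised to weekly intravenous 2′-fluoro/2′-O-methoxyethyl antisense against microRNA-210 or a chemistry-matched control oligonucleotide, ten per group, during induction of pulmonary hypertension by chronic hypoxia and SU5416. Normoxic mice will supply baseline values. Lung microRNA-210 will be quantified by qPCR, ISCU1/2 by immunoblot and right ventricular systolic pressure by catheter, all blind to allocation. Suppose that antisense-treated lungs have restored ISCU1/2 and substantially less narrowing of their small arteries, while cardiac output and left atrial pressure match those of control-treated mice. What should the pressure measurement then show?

Let's put the pressure relationship on the board: mean pulmonary artery pressure equals cardiac output times pulmonary vascular resistance, plus left atrial pressure. We are told that output and left atrial pressure match, so any pressure difference must come from resistance. Resistance depends steeply on lumen radius, roughly as its inverse fourth power, so substantially less narrowing of small arteries should lower it appreciably. Without an outflow obstruction, right ventricular systolic pressure tracks pulmonary artery systolic pressure. Restored ISCU1/2 fits this picture, since microRNA-210 normally represses these iron-sulphur assembly proteins.

We should consider whether the antisense merely interferes with SU5416, weakening the insult. Both groups receive that drug and the same oligonucleotide chemistry, so general effects on protein binding or clearance should be shared. We would need a sequence-specific effect on drug exposure large enough to blunt the disease, and there is no evident reason for one. Restored ISCU1/2 is also just what the intended mechanism predicts. Whether protection extends to other models is a separate question, and wider vessels would lower pressure here either way.

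We might also wonder whether vasoconstriction could conceal the structural benefit. Hypoxic tone contributes to pressure in these mice, but both groups have the same exposure. The treated mice would need enough extra constriction to cancel their wider lumens, which nothing here suggests. Shared tone and hypoxia-induced polycythaemia are more likely to keep the rescue incomplete.

We should therefore see lower right ventricular systolic pressure in antisense-treated mice than in those given control oligonucleotide, probably still somewhat above the normoxic baseline. With flow and left atrial pressure matched, we can read that as reduced pulmonary vascular resistance. Because dosing runs during induction, it shows attenuation of developing disease, without establishing reversal of existing disease.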